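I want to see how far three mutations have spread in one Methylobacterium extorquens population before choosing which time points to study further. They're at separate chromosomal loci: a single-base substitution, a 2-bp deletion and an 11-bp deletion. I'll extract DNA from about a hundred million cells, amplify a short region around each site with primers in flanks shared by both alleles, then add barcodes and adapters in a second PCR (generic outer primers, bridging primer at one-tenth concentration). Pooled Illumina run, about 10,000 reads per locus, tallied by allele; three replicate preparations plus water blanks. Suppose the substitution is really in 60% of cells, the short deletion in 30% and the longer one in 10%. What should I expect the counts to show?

Expect about 6,000 mutant reads for the substitution, 3,000 for the 2-bp deletion and 1,000 for the 11-bp deletion, out of 10,000 per locus. Read sampling contributes a standard deviation of roughly 30–50 reads, and replicate preparations may scatter somewhat more.

Could one allele amplify preferentially? That would need a consistent efficiency difference, but both alleles use identical primer sites, and 11 bp barely changes how a short amplicon copies or clusters. Each variant is easily read, and any efficiency difference between loci cancels because each is tallied separately. With so many starting genomes, founder effects are negligible. The read fractions will be accurate enough for choosing time points.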